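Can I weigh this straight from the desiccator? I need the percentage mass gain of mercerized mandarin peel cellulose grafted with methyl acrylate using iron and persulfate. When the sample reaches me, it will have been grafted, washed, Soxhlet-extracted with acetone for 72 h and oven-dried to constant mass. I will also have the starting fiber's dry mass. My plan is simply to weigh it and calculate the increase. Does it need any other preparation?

No, your plan is right. There is a stage at which using this kind of cellulose dry causes trouble, and that is on its way into the grafting reaction. Oven-dried, mercerized citrus fiber picks up only about 2% with these reagents when used directly, while fiber first stirred in water for 24 h picks up over 80%. Anyone about to run the reaction should allow for that soak before worrying about oxygen or the amount of iron.

Your sample, though, will already be grafted and extracted. The amount of attached polymer is fixed, and putting it in water cannot add any. Retained moisture would only make the graft look heavier than it is. The acetone will have dealt with loose homopolymer, and drying to constant mass puts your reading on the same basis as the starting weight.

Let it cool fully in the desiccator and weigh it promptly, because cellulose takes up moisture from the room. Then report the gain as 100 × (product dry mass − starting dry mass) / starting dry mass.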